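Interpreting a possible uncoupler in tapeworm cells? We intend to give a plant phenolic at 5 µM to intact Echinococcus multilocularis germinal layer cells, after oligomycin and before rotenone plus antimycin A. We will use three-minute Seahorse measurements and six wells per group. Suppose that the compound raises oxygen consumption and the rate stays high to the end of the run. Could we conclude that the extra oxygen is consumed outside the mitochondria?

Best answer. Your argument rests on an effect surviving a blocker. That tells you where the effect comes from only if the blocker can shut down the suspected source in those same cells. Otherwise everything survives, and the test gives the same answer for every compound.

In your experiment, the suspected source is the respiratory chain, and the blocker is the final injection. If that injection is ineffective, a real uncoupler will look like something that consumes oxygen by a side reaction, and you will wrongly reject it.

So no, you couldn't. In intact germinal layer cells, rotenone plus antimycin A can leave oxygen consumption untouched even though FCCP raises it and depolarizes the mitochondria. This is thinly documented and unexplained, so compare the pair with vehicle yourself, alongside mammalian cells. If it works only on the latter, stop using it either as a criterion or for subtraction.

Take the readings on either side of the compound injection, divide the rise by the earlier one, and compare with DMSO and FCCP wells. Separately, treat cells for an hour, starting at 10 µM, and stain with 0.1 µM TMRE to report membrane potential. Image about 30 aggregates per condition. Faster oxygen use together with less fluorescence per area would support uncoupling.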